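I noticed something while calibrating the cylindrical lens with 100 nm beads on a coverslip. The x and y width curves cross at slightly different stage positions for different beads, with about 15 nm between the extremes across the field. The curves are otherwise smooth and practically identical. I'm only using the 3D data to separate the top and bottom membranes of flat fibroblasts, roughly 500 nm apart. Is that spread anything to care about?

No, that spread is fine. A 15 nm range is only 3% of your membrane separation, and well below the typical axial precision of astigmatic STORM, which is around 20 to 30 nm standard deviation in good conditions. It also largely cancels, because the top and bottom membranes at any one position share the same offset.

Small shifts like this usually come from slight coverslip tilt, field curvature or differences in bead size and seating. A tilt of just 0.02 degrees would account for it across a 50 µm field. Smooth, practically identical curves are what you want, since they show that one calibration will serve the whole field.

I would align the curves at their crossing points, average ten or so isolated beads, and get on with imaging. A few things will help with the cells themselves:

- Focus midway between the membranes, so that each sits about 250 nm from focus, comfortably within the usual working range of roughly 400 nm either side.
- Assign the membranes locally, using z histograms from patches about 0.5 to 1 µm across. You should see two clear peaks, whereas a single threshold for the whole cell will fail as its height changes. Expect the peaks to merge at the thin cell edge, and the upper one to be somewhat broader.
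- If you quote the actual separation and are using an oil objective with aqueous buffer, correct for the refractive index mismatch. A coverslip bead calibration overestimates distances in water, and the usual correction is to multiply z by about 0.7 to 0.8. Check first whether your software already does this. Simply telling the membranes apart doesn't require it.

There is no need to realign anything or build a correction map. Keep today's bead stack as a reference, and look again only if the spread grows towards 100 nm or the curves start changing shape across the field.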